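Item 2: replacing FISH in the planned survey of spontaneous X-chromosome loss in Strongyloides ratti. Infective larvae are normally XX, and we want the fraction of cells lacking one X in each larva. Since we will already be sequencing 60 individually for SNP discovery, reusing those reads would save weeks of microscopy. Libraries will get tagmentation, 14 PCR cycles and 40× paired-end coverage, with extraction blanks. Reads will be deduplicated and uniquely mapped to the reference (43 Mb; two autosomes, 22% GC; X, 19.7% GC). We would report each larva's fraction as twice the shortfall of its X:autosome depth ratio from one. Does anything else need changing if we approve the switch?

A fragment of X starts in the tiny amount of DNA released from one larva. To be counted, it must be tagmented, survive cleanup and amplify through 14 cycles. Very AT-rich sequence tends to be underrepresented after this treatment, and near 20% GC the decline can be steep. Because the X is poorer in GC than the autosomes, its fragments risk dropping out more often even when every cell is XX, though results on this effect differ between labs.

The formula would turn that directly into biology, with a 3% technical shortfall becoming X loss in 6% of cells. Lysis yield and the ratio of enzyme to DNA will vary between tubes, so the bias could also mimic differences between larvae. Deduplication removes extra copies but cannot restore missing fragments, unique mapping does not correct composition, and blanks reveal only contamination. Counting noise is a small concern with millions of fragments, which means the wrong answer could look very precise.

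The reads may still serve, because chromosomes with these averages should share many windows of similar GC content. True loss lowers X depth relative to autosomal windows of the same composition, whereas a GC artefact should largely disappear in that comparison. However, spontaneous loss may be rare enough for even residual bias to swamp it, so the corrected estimate needs an independent reference.

Approve the switch only conditionally, with two changes. Calculate the ratio from GC-matched, well-mapped windows within each library, and retain FISH for a small sample from the same larval population. If the corrected estimates agree with FISH in level and spread, to within the loss you need to detect, drop the remaining microscopy. Otherwise, keep FISH for the survey and use the reads for SNP discovery.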